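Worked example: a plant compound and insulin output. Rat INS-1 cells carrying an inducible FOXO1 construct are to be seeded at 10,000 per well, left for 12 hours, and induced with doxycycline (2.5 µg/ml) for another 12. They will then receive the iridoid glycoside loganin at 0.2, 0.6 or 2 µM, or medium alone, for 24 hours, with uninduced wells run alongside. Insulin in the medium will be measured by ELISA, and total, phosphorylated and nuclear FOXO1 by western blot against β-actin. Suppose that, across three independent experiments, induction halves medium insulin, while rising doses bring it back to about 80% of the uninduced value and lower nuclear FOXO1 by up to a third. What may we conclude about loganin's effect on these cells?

FOXO1 acts in the nucleus, where an excess can repress genes that support insulin production. Phosphorylation by Akt favours its export. The ELISA measures insulin accumulated per well, which depends on both the number of cells and the output of each.

Could cell number explain the recovery? Going from 50% to 80% is a 1.6-fold rise. With a doubling time of roughly two days, even reversing a complete growth arrest would give only about 1.4-fold more cells in 24 hours, and less averaged over the collection period. Growth alone is therefore unlikely to be enough. Protection from substantial cell death could contribute, and a viable cell count would distinguish that from greater output per cell. Either would be a rescue of the culture's insulin output.

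We may conclude that loganin dose-dependently restores about 60% of the insulin output lost on induction, while lowering nuclear FOXO1. This is consistent with loganin acting by restraining FOXO1, although the parallel changes do not establish that one causes the other.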